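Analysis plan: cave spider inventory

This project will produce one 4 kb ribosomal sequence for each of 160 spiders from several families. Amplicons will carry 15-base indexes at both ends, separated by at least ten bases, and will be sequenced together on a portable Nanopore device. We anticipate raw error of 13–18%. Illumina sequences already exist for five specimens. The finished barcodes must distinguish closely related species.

Reads will be assigned only when both indexes match within two edits. We will not allow four, because noisy tags then cross between specimens and can multiply consensus error roughly tenfold despite their spacing.

We will budget for at least 100 filtered reads per spider. Specimens below 30 will be retried at three edits and resequenced if still deficient. As support for these figures is limited, we will repeatedly subsample the reference specimens at several depths, compare consensuses with their Illumina sequences, and extend sequencing if accuracy has not levelled off.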